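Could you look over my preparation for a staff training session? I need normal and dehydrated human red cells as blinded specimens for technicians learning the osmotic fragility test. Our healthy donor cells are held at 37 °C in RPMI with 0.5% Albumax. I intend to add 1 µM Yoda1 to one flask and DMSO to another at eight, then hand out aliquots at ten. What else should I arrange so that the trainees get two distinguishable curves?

Red cells in RPMI/Albumax take roughly six hours to show dehydration at that dose, so your ten o'clock specimens would probably look identical. The familiar half-hour response belongs to saline with 2 mM calcium. Your medium has about a fifth as much, which is the suspected reason for the lag.

Rehearse the week before, because this timing is not firmly established. Test both flasks after 0.5, 3, 6 and 24 hours, expecting no separation at the first two readings. Alongside them, expose washed cells to 1 µM Yoda1 or DMSO for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. That pair is your positive control.

Fit each curve and subtract the DMSO midpoint from the Yoda1 midpoint. Choose an incubation giving a negative gap well beyond your pipetting variation, which will probably mean dosing the previous morning. Don't judge readiness under the microscope, as shape changes long before hydration does. If everything must happen on the day, prepare the specimens in the saline instead.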